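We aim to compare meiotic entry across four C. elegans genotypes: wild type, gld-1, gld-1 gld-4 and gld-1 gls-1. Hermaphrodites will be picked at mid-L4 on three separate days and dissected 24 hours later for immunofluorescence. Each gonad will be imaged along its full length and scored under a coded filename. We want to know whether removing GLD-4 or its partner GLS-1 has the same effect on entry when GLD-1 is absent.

The endpoint will be the fraction of germ lines meeting three criteria: a marked fall in nucleoplasmic REC-8, crescent-shaped nuclei at that boundary, and nuclear-envelope phospho-SUN-1 beyond it. Solitary phospho-SUN-1 nuclei will not qualify, as they may be dividing. Later meiotic stages will not be required. Negative germ lines must retain nucleoplasmic REC-8 throughout and lack meiotic morphology and staining. Discordant cases will await an independent marker.

HIM-3 will be recorded in parallel batches but will not determine the score. It is undetectable in gld-1 gls-1 despite entry, a problem not reported for gld-1 gld-4. Requiring it could therefore create an all-or-none difference between our double mutants that reflects only how RNA regulator loss affects the marker. Because the evidence is limited to one allele combination, the parallel batches will check our own strains.

Wild type will validate the antibodies, GLH-2 will confirm penetration, and gld-3 nos-3 will provide the negative reference. None establishes marker expression in the test mutants. Each fraction will be reported with its markers and interpreted strictly as entry.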